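When you immunoblot membrane proteins, the usual gentle alternative to boiling is 37°C in Laemmli buffer. If one protein then gives no band while other multipass proteins blot well, it is tempting to blame its expression or construct. That inference is unsafe. In Plasmodium lysates, a very hydrophobic protein can be undetectable after 37°C treatment yet give a band after room-temperature incubation, an observation that rests on bench experience with one protein rather than a side-by-side comparison.

Try room temperature before concluding that the protein is absent. Prepare the lysate with protease inhibitors and digest it with DNase I, because DNA makes unheated samples viscous. A 30-minute digestion at 37°C, before any sample buffer is added, is workable. Add an equal volume of 2X Laemmli buffer (4% SDS, 20% glycerol, 125 mM Tris-HCl pH 6.8, 10% β-mercaptoethanol, 0.02% bromophenol blue) and leave it at room temperature, taking 45 minutes as a starting value. Run it beside an untagged control and blot as usual. Look for faint bands, including below the predicted mass, since membrane proteins often migrate anomalously and can run about a fifth smaller than expected.

Hydrophobic membrane proteins can aggregate when heated in SDS, so aggregation is a possible explanation for a band missing at 37°C. Proteolysis during warming is another, and room temperature could help in either case. However, a band near the detection limit can also come and go with preparation, transfer or exposure, in which case temperature would not reliably matter.

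If your system differs or the band stays missing, split one fresh lysate between the two temperatures and blot equal amounts on one gel. Adopt room temperature if it repeatedly wins, use either if both work, and if neither does, check the transfer, the construct and expression by immunofluorescence.

The observation comes from an HA-tagged putative transporter expressed from an episome in Plasmodium knowlesi A1-H.1. Other multipass proteins in that system blot readily after 37°C treatment, so there is no need to change a protocol that already gives your band. Other very hydrophobic proteins, hosts, tags and native expression levels are untested, so treat sample temperature there as an open suspect.

By default, keep 37°C for proteins that blot well, and run a room-temperature aliquot of any missing hydrophobic protein before rebuilding its construct or reporting no expression.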